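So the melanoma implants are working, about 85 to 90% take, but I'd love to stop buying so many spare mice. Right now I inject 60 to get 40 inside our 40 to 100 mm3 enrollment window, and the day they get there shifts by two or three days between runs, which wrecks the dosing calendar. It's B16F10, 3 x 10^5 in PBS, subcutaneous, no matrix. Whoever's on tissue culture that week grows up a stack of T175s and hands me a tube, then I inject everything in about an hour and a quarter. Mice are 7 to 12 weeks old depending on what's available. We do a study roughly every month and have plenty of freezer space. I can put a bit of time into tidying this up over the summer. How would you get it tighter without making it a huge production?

I'd spend the summer making one large frozen bank and fixing the schedule from thaw to injection. Different people handing you cells at different densities is the likeliest reason your timing moves between runs. Crowded B16F10 turn dark and dendritic, and can give smaller or missing tumors even at high viability.

Expand a low-passage, mycoplasma-negative stock and freeze about 40 vials of 2 to 3 million cells. Write a one-page protocol: thaw about ten days ahead, split three times on set days at set cell numbers, feed the day before, and harvest with at least 95% viability. Stay below 80% confluence at every passage, adding flasks for more cells. Reserve one serum lot as well.

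Have everyone note pellet color, aiming for gray to white. It varies with stock and medium, so compare with a sparse culture, and if black pellets match your slow runs, replace those cultures with a fresh thaw.

Your 75-minute session probably adds spread within runs, because cells settle and deteriorate in PBS. Have them harvested in two staggered batches, keep them on ice, and use each within about 30 minutes. Remix before loading a few doses at a time, inject 100 µl at the same site, and pause before withdrawing. Order mice of one sex at 7 to 9 weeks.

First, check old records for size or failed takes against injection order. If the last mice do worse, holding time is your priority.

Try 60 mice once more, then drop toward 50 if the yield supports it, since your take rate alone requires 45 to 47. If the spread persists, enroll on two set days, randomizing by size on each. I'd keep 50% Matrigel as the fallback, because it inflates early measurements and changes the microenvironment.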